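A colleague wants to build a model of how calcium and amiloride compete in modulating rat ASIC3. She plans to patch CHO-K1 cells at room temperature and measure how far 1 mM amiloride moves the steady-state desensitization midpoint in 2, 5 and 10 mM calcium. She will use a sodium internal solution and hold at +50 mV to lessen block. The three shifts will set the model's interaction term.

Depolarizing to reduce block is routine, but it assumes that the gating effect survives, and this one barely does. In 2 mM calcium, the acidic shift is roughly 0.4–0.7 pH units at −70 mV and only about 0.1 under her conditions. Dependence on the pore is the likely reason. Raising calcium shrinks the shift, but she would start with almost nothing to shrink and could wrongly infer little interaction.

She should first compare −70 and +50 mV in 2 mM calcium, using one pipette solution. At each voltage, she should condition near pH 6.9 for 20 seconds with and without amiloride, test in drug-free pH 6, and divide by the response from pH 8. Similar control desensitization at both voltages, with protection at −70 mV, shows that the comparison is working. Longer conditioning also needs a check, because amiloride slows onset.

Each calcium level then needs its own control and drug curves, with calcium fixed within the pair. I recommend running that series at −70 mV and fitting the interaction term for that voltage.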